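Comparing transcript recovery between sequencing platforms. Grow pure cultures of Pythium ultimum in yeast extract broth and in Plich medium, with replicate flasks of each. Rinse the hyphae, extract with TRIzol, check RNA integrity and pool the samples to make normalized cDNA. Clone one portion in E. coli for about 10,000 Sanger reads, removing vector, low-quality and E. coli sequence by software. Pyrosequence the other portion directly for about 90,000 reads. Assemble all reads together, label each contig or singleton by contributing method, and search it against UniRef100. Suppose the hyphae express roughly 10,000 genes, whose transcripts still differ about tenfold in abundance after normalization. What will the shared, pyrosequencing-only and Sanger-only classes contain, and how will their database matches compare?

Sampling depth largely determines the classes. Across 10,000 genes, pyrosequencing supplies about nine reads per gene and Sanger sequencing about one. With a tenfold abundance range, rare transcripts receive roughly two pyrosequencing reads and common ones about twenty. Pyrosequencing should therefore touch all but a few percent of genes, while Sanger sequencing reaches a little over half. The labels apply to assembled fragments, however. Assuming reads of roughly 200 bases and transcripts of 1,500, pyrosequencing coverage is only about onefold, so one gene can contribute to several classes.

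The Sanger-only class could conceivably collect cloning artefacts, since only that portion passes through a vector and E. coli. For these to dominate, they would have to outnumber the real reads left unjoined by chance. At this coverage, roughly 5 to 10% of Sanger reads could lack a usable pyrosequencing overlap, giving several hundred to a thousand real sequences. Vector and E. coli sequences are well known and readily filtered, so survivors should be far fewer, and chimeric clones would mostly still contain Pythium sequence. Pure cultures and rinsing leave little other foreign material, and any carried over from the medium would enter both portions.

The shared class should thus contain several thousand of the longest contigs, weighted towards more abundant transcripts, with the highest match rate and strongest alignments. The pyrosequencing-only class will be much the largest, probably tens of thousands of short contigs and singletons from both rarer transcripts and other regions of shared genes. It should match least often, because short, untranslated or frameshifted fragments score poorly. The Sanger-only class will be small and mostly real Pythium sequence, drawn from rare transcripts or gaps in pyrosequencing coverage. Its longer reads should give an intermediate match rate, with best hits to the same kinds of organisms as the shared class, chiefly oomycetes where these are represented.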